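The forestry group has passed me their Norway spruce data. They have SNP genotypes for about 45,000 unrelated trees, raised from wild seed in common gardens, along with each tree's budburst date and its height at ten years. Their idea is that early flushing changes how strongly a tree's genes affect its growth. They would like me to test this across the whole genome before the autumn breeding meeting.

Budburst date is itself strongly heritable, and vigour could plausibly alter its genetic control. If it does, budburst contains a genetic value times height, g×height. An interaction score multiplied by recorded budburst then contains roughly g²×height, which predicts height automatically. Robust standard errors would leave that bias in place, so my product needs budburst's polygenic score, which lacks that term.

I'll standardize both traits and use 80% of the trees for two scans with covariates: height on SNP, budburst and SNP×budburst, then budburst on SNP. The first supplies weights for S_add and S_int, and the second for S_bud. In the remaining trees I'll standardize these scores, confirm that S_bud predicts budburst, and test the product in:

height ~ S_add + recorded budburst + S_int + S_int×S_bud + garden + ancestry.

Then I'll exchange the traits, redo both scans and correct for two tests. A lone signal supports its direction if the opposite test had power, though it cannot establish causation. The method rests mainly on simulations, so I'll simulate null and one-way interactions on these spruce genotypes first.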